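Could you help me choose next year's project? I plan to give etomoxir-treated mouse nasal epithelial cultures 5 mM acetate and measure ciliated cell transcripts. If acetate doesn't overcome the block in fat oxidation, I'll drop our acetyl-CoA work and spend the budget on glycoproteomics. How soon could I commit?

That result alone couldn't justify switching. Even pH-adjusted, 5 mM acetate suppresses mouse airway differentiation markers, conceivably through feedback on fat oxidation, so it could mask a rescue. Labs' findings vary, so before measuring metabolites, compare acetate alone with pH- and sodium-matched vehicle in three independent cultures. If markers fall, try less. Failure counts only at a harmless dose that replenishes acetyl-CoA.

Separately, block cytosolic acetyl-CoA production, which can reduce ciliation. Believe a negative only after confirming depletion and trying SLC25A1 knockdown or BMS-303141. Leave the budget uncommitted until those tests are finished.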